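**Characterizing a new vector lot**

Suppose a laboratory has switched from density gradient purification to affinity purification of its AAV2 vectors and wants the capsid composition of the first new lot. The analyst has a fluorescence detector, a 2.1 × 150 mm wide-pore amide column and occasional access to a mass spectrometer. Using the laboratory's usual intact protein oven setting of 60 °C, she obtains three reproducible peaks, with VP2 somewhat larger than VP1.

A fluorescence detector cannot tell which protein emitted the light, so an area represents one protein only if the column has separated it. In amide hydrophilic interaction chromatography (HILIC), heat weakens retention and makes AAV2's VP1 and VP2 overlap. At 60 °C, enough VP1 can be counted as VP2 to roughly halve their ratio and put the wrong protein ahead. Three visible peaks and tight replicates do not exclude this error.

The analyst should therefore **repeat the separation at 25 °C** before accepting the VP2 excess.

1. Prepare water and acetonitrile, each with 0.1% difluoroacetic acid. Load at 85% acetonitrile, then run from 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Leave time for the later elution that cooling brings.
2. Assign the peaks in the order VP3, VP1, VP2. A minor peak between the first two is probably modified VP3 and should be integrated by itself.
3. Inject the same sample at 25, 45 and 60 °C. Keep the temperature that best resolves VP1 from VP2 with acceptable recovery and carryover. If one grows as the other shrinks while their sum holds steady, they are overlapping.
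4. Convert areas, A, using tryptophan counts, W: copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ). This approximate correction reduces VP1:VP2 by about a fifth, but it cannot reassign misplaced signal.
5. Check against deconvoluted intact mass spectra, which distinguish coeluting proteins. Sum extracted ion areas over each protein's proteoforms and normalize to 60.
6. Report a combined VP1 and VP2 value if the pair stays unresolved and no independent check is available.

Support for 25 °C is narrow and does not cover lower temperatures, so step 3 should be repeated for each new column or serotype. Mass spectrometric ratios can also drift with temperature, and neither detector gives absolute composition. The setting does not carry over to reversed-phase separations.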